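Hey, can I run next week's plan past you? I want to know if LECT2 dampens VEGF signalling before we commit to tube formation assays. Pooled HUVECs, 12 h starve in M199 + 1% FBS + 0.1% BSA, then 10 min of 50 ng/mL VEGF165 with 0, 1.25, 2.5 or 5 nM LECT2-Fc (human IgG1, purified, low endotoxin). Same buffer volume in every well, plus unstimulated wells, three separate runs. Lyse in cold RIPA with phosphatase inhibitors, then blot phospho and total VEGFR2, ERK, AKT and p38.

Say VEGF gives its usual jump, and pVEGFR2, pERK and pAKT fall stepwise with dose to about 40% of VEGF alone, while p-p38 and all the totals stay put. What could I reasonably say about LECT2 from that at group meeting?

Let's put the amounts on the board first. VEGF165 at 50 ng/mL is roughly 1.2 nM dimer, so we have about one to four LECT2-Fc molecules per VEGF. A millilitre holds about 1,200 fmol of VEGF, against perhaps 5 to 50 fmol of VEGFR2 in a well. The cells won't exhaust either protein in ten minutes. However, we have enough LECT2-Fc either to occupy receptors or to mop up much of the VEGF if it binds tightly, so we can't tell those mechanisms apart.

Could the Fc be responsible? Our top dose is only about 0.4 µg/mL of fusion protein, and resting HUVECs have little surface Fc gamma receptor. For the tag to explain this, it would have to remove 60% of the receptor phosphorylation within minutes, which is very unlikely. With buffer matched and endotoxin low, LECT2 is much the likeliest cause.

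Then we have timing and saturation. VEGFR2 phosphorylation peaks at roughly 2 to 10 minutes, ERK around 5 to 15, and AKT often later. A shifted peak could lower one readout, but is a less likely explanation for all three falling stepwise. Steady totals also argue against receptor loss or lost cells. Flat p-p38 needn't mean true pathway selectivity, because that branch could saturate at lower receptor activity, or largely reflect starvation and handling. Our unstimulated wells will show whether VEGF raised it at all.

So we can reasonably say, "LECT2-Fc dose-dependently dampens acute VEGF-induced VEGFR2, ERK and AKT phosphorylation in HUVECs, by about 60% at 5 nM, with no detectable change in p38 phosphorylation or total protein levels." That points to action at or upstream of receptor phosphorylation, without establishing direct binding or an effect on angiogenesis. It justifies going on to tube formation, where we can include equimolar Fc alone to settle the tag question.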